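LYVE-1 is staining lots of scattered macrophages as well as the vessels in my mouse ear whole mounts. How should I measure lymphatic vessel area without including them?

I would filter the LYVE-1 mask by object size and shape, since lymphatics form large connected tubes and macrophages are mostly small and separate. LYVE-1-positive macrophages are normal in ear dermis, so your existing images should be usable.

In Fiji, work through the following steps:

1. Check the spatial calibration, and make a maximum projection of only the slices containing the lymphatic plexus. Use comparable depths and ear regions across animals.
2. Apply a median filter of about 2 pixels. If you subtract background, use a rolling ball radius larger than the widest vessel.
3. Threshold using the same rule for all images.
4. Apply a morphological opening with a radius of about 2 to 4 µm to detach macrophages touching vessels, checking that thin vessels survive. Avoid Fill Holes, which also fills spaces enclosed by vessel loops.
5. Run Analyze Particles with a minimum area of about 500 to 1,000 µm², adjusted to sit just above your largest isolated macrophages. Size is more dependable than circularity because these cells are often elongated.
6. Overlay the mask on the original and erase remaining clusters while blinded to group. Report vessel area as a percentage of tissue area, averaging four to six fields per ear and treating each mouse as one replicate.

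Before batch processing, compare the results with hand tracings of a few images from each group. This matters most in inflamed ears, where clustered macrophages can masquerade as vessel growth. If filtering fails, train a classifier in ilastik or Labkit, or trace the vessels manually.

For future ears, add podoplanin or VEGFR3 and measure the tubes that carry both that marker and LYVE-1. PROX1 confirms lymphatic identity, but is nuclear and cannot outline area. CD206 or F4/80 can identify macrophages, although subtracting them from a projection punches holes in underlying vessels. Collecting lymphatics express little LYVE-1, so use podoplanin if you want those included.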